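Can the thing you add to help an experiment be what holds it back? Ask someone who buffers yeast at neutral pH with citrate-phosphate. The acidity is kept in check, but the cells sit through a long lag before dividing, and the reason remains unknown.

Or ask a chemist making hydrogen with light and an aggregated dye. Concentrated ascorbate provides the necessary electrons, yet it can also disperse the aggregates and stop the reaction, probably by replacing their counterions. We can't claim a common mechanism, only a common pattern: the plentiful helper takes part.

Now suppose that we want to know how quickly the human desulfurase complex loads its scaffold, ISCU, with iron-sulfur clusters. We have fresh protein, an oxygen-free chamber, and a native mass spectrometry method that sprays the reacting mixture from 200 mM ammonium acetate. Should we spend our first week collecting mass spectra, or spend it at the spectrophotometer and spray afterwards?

Look at the proportions. Micromolar proteins will work in a fifth-molar salt, and at that ratio a slight affinity can become a serious drag. Acetate is our citrate-phosphate, our ascorbate. If it interferes, we will describe human assembly as slower than it is, and handsome spectra won't warn us.

We have grounds for suspicion, because ammonium acetate inhibits assembly by bacterial IscS on IscU. There the answer is 200 mM ammonium formate at pH 8.0, and even that is slower than Tris with salt. The human proteins need their own test, so take the second route. Follow assembly anaerobically at 456 nanometres in acetate, formate and Tris/NaCl at matched pH. Choose the more active volatile buffer, note how far it trails Tris, and only then interpret rates from the mass spectrometer.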